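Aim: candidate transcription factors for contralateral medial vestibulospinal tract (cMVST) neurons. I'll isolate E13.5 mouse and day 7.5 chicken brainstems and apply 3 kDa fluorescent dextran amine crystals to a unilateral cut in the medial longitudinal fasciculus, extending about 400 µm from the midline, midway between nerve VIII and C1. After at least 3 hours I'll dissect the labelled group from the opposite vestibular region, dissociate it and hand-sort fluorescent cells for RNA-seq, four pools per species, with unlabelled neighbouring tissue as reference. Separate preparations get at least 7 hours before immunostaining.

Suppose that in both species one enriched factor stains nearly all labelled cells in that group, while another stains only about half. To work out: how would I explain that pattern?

My first thought is that a group defined by its axon pathway need not be molecularly uniform. Before settling on that, though, I have to ask whether all the labelled cells belong to it. A mid-medullary cut could label neurons whose axons end before the spinal cord, or catch crossing fibres near the midline. To explain this pattern alone, those cells would have to make up about half of the labelled group, lie within the opposite vestibular cluster, and do so in both species. The cut targets the tract carrying cMVST axons, purely ascending vestibulo-ocular axons mostly run rostral to it, and the dissection excludes most reticular neurons. Some admixture is plausible, but half seems unlikely. Tracing from C1 and finding a similar stained fraction would check it directly.

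I also wonder whether half reflects weak staining or a transient developmental state. Near-complete staining for the first factor argues against general tissue deterioration or poor access, although each antibody has its own threshold. A similar fraction in two species makes a threshold accident less likely, particularly if clearly positive and negative nuclei lie side by side at the same depth. Maturation is harder to exclude at one stage, and a later stage would show whether the division persists.

The sequencing poses no contradiction. Pooled RNA averages across cells, so a factor expressed in half of them can still be strongly enriched over neighbouring tissue.

I would explain the pattern as a shared cMVST programme with conserved subpopulations within it. The broadly expressed factor is a candidate for group identity, while the other marks a subset, perhaps differing in rhombomeric origin, birthdate, transmitter or target. I would co-stain for both and map the subset along the rostrocaudal and mediolateral axes, since a matching distribution in mouse and chicken would strengthen that reading. Whether either factor specifies these neurons would still need a perturbation experiment.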